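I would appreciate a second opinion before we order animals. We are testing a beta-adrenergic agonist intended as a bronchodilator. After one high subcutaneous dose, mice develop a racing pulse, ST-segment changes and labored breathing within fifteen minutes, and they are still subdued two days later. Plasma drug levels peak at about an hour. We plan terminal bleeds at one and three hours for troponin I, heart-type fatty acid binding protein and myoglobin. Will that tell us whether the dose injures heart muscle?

Most people would begin by sampling near peak exposure while the signs are developing, and here that is the right choice.

That schedule causes trouble when animals look normal for days after a dose and only then fall ill. Markers can rise and fall unseen in between, so such experiments need samples at about 24 and 48 hours. Your mice show cardiac signs within fifteen minutes, from a drug class known to act rapidly on the heart. There is no silent interval to search, so proceed as you intended.

1. Randomize mice to drug or vehicle at each of your two times. Stagger the injections so that every animal is bled on schedule, and agree on humane endpoints beforehand.
2. Keep both the one-hour and three-hour collections. The smaller proteins tend to appear first, and the later bleed gives troponin more time to rise.
3. Use the same anesthetic and collection site throughout. Avoid cardiac puncture, because needle damage can release the proteins you are measuring.
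4. Process all samples alike, note any hemolysis, and use assays validated for mice.
5. Compare each treated group with its own controls. Agreement among the three markers is the most persuasive result, but let troponin lead, since struggling or hard breathing could release the others from skeletal muscle.
6. Preserve the hearts, including a small piece in glutaraldehyde for electron microscopy. Necrosis takes time to become visible in ordinary sections, so normal slides this early would not contradict a troponin rise.
7. Report your conclusion as applying to one and three hours after dosing.

The duration of a troponin rise is not consistent from lab to lab, so check the direction of your own values between the two bleeds. If they are still climbing, you can conclude that injury occurred, but do not describe the three-hour value as the peak.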